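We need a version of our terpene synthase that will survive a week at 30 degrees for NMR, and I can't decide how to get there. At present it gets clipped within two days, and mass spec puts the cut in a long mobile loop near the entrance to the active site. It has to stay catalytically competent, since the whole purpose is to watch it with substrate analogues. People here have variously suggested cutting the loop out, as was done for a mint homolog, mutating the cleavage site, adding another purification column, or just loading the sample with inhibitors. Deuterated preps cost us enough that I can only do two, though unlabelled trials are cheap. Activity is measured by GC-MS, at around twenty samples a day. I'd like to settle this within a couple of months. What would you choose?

I'd add the column, use inhibitors as well, and leave the loop in. The clipping is probably due to a trace host protease, and loops at the entrance of terpene synthases often close over the substrate, so a deletion could remove the very behaviour you want to watch.

Try high-resolution anion exchange before gel filtration, taking narrow cuts. Add an EDTA-free cocktail and 0.02% azide, then sterile filter. Check the intact mass, since AEBSF can modify your protein. EDTA is useful during purification, but remove it before restoring magnesium.

Make three or four cleavage-site mutants in parallel as insurance, changing the residues on either side of the cut to alanine or to what close homologs have, and sparing conserved positions. Use one if clean wild type still clips. I'd consider the mint deletion only if those fail and it is known to retain normal catalysis. Even then, check its endpoints on a ligand-bound structure and trim only the mobile interior, since residues at a loop's edges can position the substrate.

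Run unlabelled trials for a week at 30 degrees, at full NMR concentration with your analogue, which may itself protect the loop. Take gel samples on days 0, 2, 4 and 7, saving GC-MS for rates and product ratios from the survivors. Aim for over 90% intact protein with unchanged products.

Around week six, rehearse the winner in minimal medium, where the contaminants can differ. Then make one deuterated prep and keep the second in reserve.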